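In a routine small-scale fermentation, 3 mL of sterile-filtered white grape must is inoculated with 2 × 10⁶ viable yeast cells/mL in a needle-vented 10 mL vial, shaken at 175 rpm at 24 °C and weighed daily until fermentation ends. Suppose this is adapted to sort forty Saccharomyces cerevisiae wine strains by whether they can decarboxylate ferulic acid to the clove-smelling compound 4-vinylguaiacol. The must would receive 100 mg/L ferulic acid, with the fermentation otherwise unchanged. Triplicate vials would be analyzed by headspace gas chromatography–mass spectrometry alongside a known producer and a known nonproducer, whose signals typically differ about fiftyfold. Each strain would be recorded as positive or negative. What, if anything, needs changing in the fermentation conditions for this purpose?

The fermentation needs only to keep producers clearly separated from nonproducers, so a condition matters if it could close a roughly fiftyfold gap.

Ferulic acid is a weak antimicrobial as well as a substrate. At 100 mg/L, or about 0.5 mM, it may slow sensitive strains, but it is not expected to stop an inoculum of 2 × 10⁶ cells/mL, and weighing to completion accommodates slower fermenters. Full conversion would yield about 77 mg/L of 4-vinylguaiacol, so even a few percent conversion should be readily detected.

The must contributes its own hydroxycinnamic acids, but these require the same decarboxylase and cannot make a nonproducer positive. Tannins can inhibit the activity, but white must contains little of them. Its sugar and acidity are the conditions under which wine yeasts normally form vinylphenols, and sterile filtration removes organisms that could make the product or reduce it to 4-ethylguaiacol. White must also lacks the anthocyanins that would trap it.

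Venting and shaking could carry product away. Assuming 200 g/L sugar, 3 mL of must releases about 160 mL of carbon dioxide. With an air-to-water partition ratio of order 10⁻⁴, that gas would remove only around 0.5% of the 4-vinylguaiacol. The needle also admits some oxygen, although outflowing carbon dioxide limits entry until fermentation ends. Oxidation or sorption to the closure would have to remove nearly all of the product to erase the distinction, and the known producer undergoes the same exposure.

Heat during analysis can decarboxylate leftover ferulic acid and so mimic a positive strain. Headspace sampling, however, leaves the nonvolatile acid in the vial, away from the hot inlet. Any product formed during sample warming, or present as an impurity in the substrate, also appears in the known nonproducer and is counted as background.

Finally, differences in growth and final ethanol may shift signals modestly. Such shifts would matter for a fine ranking, but they are small against the separation available for a binary call made in triplicate.

Nothing in the fermentation conditions needs changing beyond the planned addition of ferulic acid.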